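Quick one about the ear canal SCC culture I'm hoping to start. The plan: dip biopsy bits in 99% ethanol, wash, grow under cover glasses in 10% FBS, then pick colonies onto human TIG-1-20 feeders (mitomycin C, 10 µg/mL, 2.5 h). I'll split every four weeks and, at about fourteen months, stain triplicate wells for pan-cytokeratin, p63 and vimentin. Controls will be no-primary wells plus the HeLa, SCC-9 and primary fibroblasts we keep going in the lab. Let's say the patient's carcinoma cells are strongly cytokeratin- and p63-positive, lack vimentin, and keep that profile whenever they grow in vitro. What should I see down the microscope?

Since we're taking the marker profile as stable, what you see depends on which cells occupy the wells after fourteen months. Fibroblasts are the first candidate, because biopsy stroma grows readily in 10% serum. However, picking epithelial colonies selects against it, your mitomycin treatment is a standard one for arresting feeders, and normal fibroblasts tend to senesce with prolonged passage. Arrested TIG-1-20 cells do persist and stain for vimentin, so expect some signal from them without reading it as a change in the tumour.

The more serious risk is a stray cell from the lines you keep alongside. A little HeLa could overrun a culture slow enough to need splitting only monthly, and fourteen months gives many opportunities. That would change the picture to cytokeratin-positive, vimentin-positive cells with little or no p63, probably with a sudden increase in growth rate. SCC-9 would be harder to spot, because it shares the squamous markers. This is a real minority risk, but it needs a handling error, and a culture that still needs four weeks between splits argues against a HeLa takeover. Your staining controls can't establish whose cells they are.

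Provided the carcinoma establishes, which many primary SCC cultures fail to do, you should see cobblestone islands with strong cytoplasmic cytokeratin, nuclear p63 and no vimentin. Any surrounding feeders will be flat or spindle-shaped, vimentin-positive and negative for the other two markers, and the no-primary wells should be blank. Save patient blood or tissue now, freeze early passages, use separate media bottles, and compare STR profiles with the patient and the human feeders before naming the line. If the epithelial cells instead turn out vimentin-positive and p63-negative, suspect HeLa first.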